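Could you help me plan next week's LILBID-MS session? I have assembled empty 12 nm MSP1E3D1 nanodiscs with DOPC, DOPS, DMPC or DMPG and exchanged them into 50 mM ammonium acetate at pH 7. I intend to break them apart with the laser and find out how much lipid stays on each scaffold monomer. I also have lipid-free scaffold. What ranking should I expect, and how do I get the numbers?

Expect DOPC, DOPS and DMPC to come out close together, at roughly twenty lipids per monomer, and DMPG at a little over half that. Stronger salt bridges and hydrogen bonds in vacuum might seem to favor PS and PG, but these headgroups add no retention. Look at the chains first. Dioleoyl PC, PG and PS behave alike, and short saturated chains lower PG retention while PC stays high. A smaller scaffold would reduce your dimyristoyl counts by a few.

1. Confirm by size exclusion that each preparation is homogeneous, since poor assembly can mimic weak binding.
2. In negative-ion mode, raise the laser energy until monomers with resolved adducts appear, then keep it fixed.
3. Measure full widths at half maximum on a mass scale and calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass.
4. Check N against the resolved adducts, and call gaps of one or two lipids ties unless replicates separate them.

My estimates refer to this measure of spread, which differs from a true mean. Absolute values may shift on your instrument, so run replicates.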